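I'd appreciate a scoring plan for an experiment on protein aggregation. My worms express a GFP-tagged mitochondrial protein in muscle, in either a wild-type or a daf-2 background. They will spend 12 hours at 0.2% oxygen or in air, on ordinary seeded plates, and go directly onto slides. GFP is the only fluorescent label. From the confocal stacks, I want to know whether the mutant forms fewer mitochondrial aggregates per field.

A hasty tally could mistake differences in image settings or scorer expectation for a difference between strains, so fix the settings and hide the labels. Beyond that, a standard count will answer your question.

Bright spots in hypoxic worms do pose a special problem when TMRE intensity is being read as membrane potential. That dye stains puncta which, in muscle, nearly all coincide with these aggregates, and whether the staining reflects potential is unknown. Such experiments call for comparing intensity with and without puncta, then using an uncoupler if the conclusion changes. Your only label is GFP, however, and the aggregates are the very thing you want to measure. No dye signal is being interpreted as potential.

Collect stacks of equal depth from the same muscle region in all four groups. Have a colleague code the files, make maximum projections, and count aggregates per field by one rule. Average the fields within each worm, decode, and compare the increase after hypoxia between backgrounds. Keep all the aggregates in, and report that blinded count as your result.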